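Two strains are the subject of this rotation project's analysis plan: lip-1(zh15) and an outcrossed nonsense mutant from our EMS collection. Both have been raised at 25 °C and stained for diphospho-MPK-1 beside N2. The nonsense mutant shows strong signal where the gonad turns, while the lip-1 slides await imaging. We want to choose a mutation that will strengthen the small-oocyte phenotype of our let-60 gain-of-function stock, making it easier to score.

Selection will depend on crosses. Each candidate will be combined with activated let-60 and, separately, weak mpk-1, then compared with single mutants at 20 and 25 °C. We want smaller oocytes in both backgrounds.

Choosing the brightest turn could give us a suppressor, as rskn-1 loss raises loop staining while alleviating the Ras phenotype and exacerbating weak mpk-1. We will therefore score early pachytene separately, since untimely activation there is implicated in small oocytes. The lip-1 strain gets identical tests, because whether it has more or less germline signaling remains contested.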